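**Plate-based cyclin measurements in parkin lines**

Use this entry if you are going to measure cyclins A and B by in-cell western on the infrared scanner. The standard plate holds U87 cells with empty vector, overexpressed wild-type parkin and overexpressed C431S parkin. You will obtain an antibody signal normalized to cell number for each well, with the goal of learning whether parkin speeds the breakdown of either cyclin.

1. **Seed companion wells for RNA, and measure both transcripts in every line.** The scanner reports only protein. In these cells C431S blocks the fall in both cyclins but also impairs repression of their genes, so a bright mutant well does not demonstrate blocked breakdown. If RNA cannot be measured, report abundance without a mechanism.

2. **Judge the mutant by the transcripts.** Retain it when wild type has no effect on mRNA or both constructs repress equally. When it represses less, as expected here, continue below.

3. **Add a stable lentiviral line expressing wild-type parkin with an N-terminal nuclear export signal.** This changes parkin's location while preserving its catalytic cysteine.

4. **Verify the move by microscopy and fractionation.** Spin at 850 × g for 5 minutes to recover nuclei, then at 20,000 × g for 90 minutes to clarify the cytosol, keeping both spins at 4 °C. Check the fractions with lamin B1 and tubulin. Compute nuclear/(nuclear + cytoplasmic) parkin signal, and look for a partial shift, because export does not empty the nucleus.

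5. **Titrate wild type to the fusion's protein level before comparing plates.** Never skip this step. Cells contain much less of the fusion, and that difference could explain lost repression without any contribution from location.

6. **Repeat the scan and RNA measurements with the matched lines.** You need both readouts to distinguish the routes. With the fusion, expect both transcripts and cyclin A protein to stay near vector levels while cyclin B protein drops.

7. **Choose the follow-up for each cyclin.** Where matched wild type lowers both readouts and the fusion lowers neither, test transcription directly, as export may also take away nuclear degradation. Use promoter occupancy and a reporter with the binding site removed. Where the fusion lowers protein alone, book ubiquitination and half-life assays to decide whether breakdown is responsible.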